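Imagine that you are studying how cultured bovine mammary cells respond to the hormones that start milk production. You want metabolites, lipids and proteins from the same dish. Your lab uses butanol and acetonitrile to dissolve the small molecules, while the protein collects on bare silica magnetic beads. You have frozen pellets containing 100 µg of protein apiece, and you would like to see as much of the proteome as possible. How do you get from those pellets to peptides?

The decision that matters most is the digestion. Habit tells you to add ordinary trypsin and leave it on the bench until morning. On these beads, you can expect about a quarter more proteins from heat-stable rapid trypsin at 60 °C in an hour or less. Perhaps aggregates need heat or denaturant to become accessible, although that explanation is untested.

Start with 420 µL of cold n-butanol:acetonitrile, three to one. Add 80 µL of aqueous beads, at ten parts beads to one part protein. Both 400 and 700 nm work for proteins, but the smaller size tends to give more metabolite features. Sonicate cold for five minutes, rest on ice for five, and collect your extract on a magnet.

Now resuspend the beads in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Add rapid trypsin at one to ten, and shake at 1,000 rpm and 60 °C for 40 minutes. If money is tight, one to twenty-five for an hour does nearly as well. Please don't assume that ordinary trypsin survives this heat. Take off the liquid, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

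How will you know it worked? If you said missed cleavages, think about what gets counted. Protein that never leaves the bead never enters that statistic, so an overnight digest can win on cleavage and come last on proteins. Run about four replicates each way with equal input, and rank them by protein and peptide identifications, sequence coverage and reproducibility.

Do make that check, because the evidence is thin. It favors the whole package of enzyme, dose, buffer and temperature, and it doesn't show that time itself does harm. Overnight digestion at 37 °C, or another bead surface, would need its own comparison.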